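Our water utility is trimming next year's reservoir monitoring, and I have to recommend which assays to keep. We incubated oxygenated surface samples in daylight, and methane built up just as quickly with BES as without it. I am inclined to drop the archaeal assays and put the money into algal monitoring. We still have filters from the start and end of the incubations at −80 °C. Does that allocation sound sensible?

Analyse those filters before deciding. BES can itself increase methane production in such water, sometimes many-fold, without detectable methanogen activity. Your rate difference equals the methanogenesis blocked minus the production stimulated, so zero could conceal active methanogens even if BES worked perfectly. Such masking is inferred, and you need a direct check. Measure mcrA and methanogen 16S rRNA genes and transcripts, especially on untreated filters. If sensitive assays stay negative across several dates, scaling back is reasonable. If you find expression, keep the assays and treat the contribution as unresolved.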